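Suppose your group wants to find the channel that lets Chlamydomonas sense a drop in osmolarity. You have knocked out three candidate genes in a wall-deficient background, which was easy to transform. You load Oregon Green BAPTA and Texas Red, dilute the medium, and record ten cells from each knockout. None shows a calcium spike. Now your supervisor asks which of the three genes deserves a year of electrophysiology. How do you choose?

You cannot choose yet, because the parent may never have spiked either. We tend to imagine that a cell without a wall feels osmotic stress more keenly. Yet wall-deficient Chlamydomonas can be silent on dilution, while half or more of walled cells respond. With salt, the advantage can run the other way. The evidence is slim and the cause unknown, so first image your parent beside a walled wild type.

Give both a proper shock by switching rapidly to deionized water with 50 µM CaCl₂. Merely halving the buffer will not do. Divide each green/red ratio by its fitted baseline, and count values above 1.03 lasting at least two consecutive frames, checking unstimulated traces for false alarms. These spikes are only about 6% high. If the parent stays flat, test its dye with 120 mM NaCl, move the knockouts into a walled background, and compare them with matched controls.

Record more cells, too. Zero responders among n gives a 95% upper bound near 3/n, so ten silent cells still allow roughly 30%. Then pursue a gene whose loss removes a response its parent really has.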